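One residue can serve several functions, so replacing it may make the function under study look more necessary than it is.

Today's reading supplies an example. A substitution that stops influenza polymerase binding RNA caps also speeds its movement through the nucleus, probably in part by loosening contact with a host enzyme. Another cap-binding mutant keeps that contact and moves normally. The first alone would wrongly implicate cap binding.

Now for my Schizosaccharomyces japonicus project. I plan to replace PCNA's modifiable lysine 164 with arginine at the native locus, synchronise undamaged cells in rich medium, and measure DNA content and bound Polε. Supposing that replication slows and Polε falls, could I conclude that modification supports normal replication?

I too would be trusting one substitution to do one thing, when it could do two. Modification is my cap binding, and basic clamp function my host contact, so I risk overcrediting modification.

In S. pombe, K164R probably impairs PCNA itself: deleting the ubiquitin ligase Rad18 doesn't reproduce the slowing, and deleting Rad18 or the SUMO ligase Pli1 doesn't lower Polε. Reports conflict, and for my species this is only a suspicion.

I could claim just that the allele impairs replication. I'll add both deletions and rad18Δ K164R, accepting only shared, non-additive defects as ubiquitylation's. In rad18Δ I'll look for delayed late regions, reduced PCNA loading and extra single-stranded gaps.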